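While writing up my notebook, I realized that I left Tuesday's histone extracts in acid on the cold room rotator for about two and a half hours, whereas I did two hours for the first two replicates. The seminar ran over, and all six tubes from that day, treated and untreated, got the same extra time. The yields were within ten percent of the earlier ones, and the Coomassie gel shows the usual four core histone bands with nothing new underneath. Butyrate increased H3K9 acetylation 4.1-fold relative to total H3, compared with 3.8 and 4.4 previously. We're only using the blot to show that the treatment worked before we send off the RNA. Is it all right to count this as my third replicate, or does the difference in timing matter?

Yes, count it as your third replicate. Acid extraction of histones is routinely run for anywhere from 30 minutes to overnight in the cold, and lysine acetylation is stable under those conditions, so an extra half hour doesn't matter. Treated and untreated tubes got the same time, the yield and gel were normal, and 4.1-fold sits right between your other two results.

Record the actual time in your notebook and write "2 to 2.5 hours" in the methods. You can report a 4.1 ± 0.3-fold increase (mean ± SD, n = 3) and go ahead with sending the RNA.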